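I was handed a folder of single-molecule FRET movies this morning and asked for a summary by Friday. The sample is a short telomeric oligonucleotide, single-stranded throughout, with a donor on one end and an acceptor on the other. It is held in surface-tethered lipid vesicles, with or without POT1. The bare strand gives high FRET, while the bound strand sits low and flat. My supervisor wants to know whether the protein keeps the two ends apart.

Could that flat signal be hiding a loop? With an overhang on a duplex it could, since the tip might swing toward base pairs away from a junction acceptor, and I would need to try acceptors at several depths. But this molecule has no duplex to land on, and both ends I am asked about already carry dyes. I will use the labels as they are, compare bare and bound distributions, and look through individual traces for spikes. If none appear, I will report that the ends stay apart at our time resolution.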